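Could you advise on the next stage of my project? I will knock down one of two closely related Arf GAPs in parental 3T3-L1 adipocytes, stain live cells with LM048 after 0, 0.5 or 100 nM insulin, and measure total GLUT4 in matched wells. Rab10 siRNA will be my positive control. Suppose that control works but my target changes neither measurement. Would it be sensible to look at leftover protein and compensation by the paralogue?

Yes, those are the right next questions. They can be a distraction when a negative comes from tagged GLUT4, because at least one 3T3-L1 reporter line largely misses knockdown effects that its parental cells reveal. You are already measuring the endogenous transporter in parental cells, both at the surface and in total, so that concern does not apply.

Begin by blotting for your target on the day of the assay. If a substantial amount remains, try independent siRNAs or allow longer for the protein to turn over. Next, confirm that the paralogue is expressed in your differentiated cells. Then compare non-targeting siRNA, each single knockdown and the double knockdown, keeping the total amount of siRNA constant. Retain all three insulin conditions, the Rab10 control and the total GLUT4 measurement.

A defect that appears only with both proteins depleted would support redundancy. If nothing changes even then, report that this assay detected no requirement at the depletion you achieved. Go ahead with the blot, and order the paralogue's siRNA now.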